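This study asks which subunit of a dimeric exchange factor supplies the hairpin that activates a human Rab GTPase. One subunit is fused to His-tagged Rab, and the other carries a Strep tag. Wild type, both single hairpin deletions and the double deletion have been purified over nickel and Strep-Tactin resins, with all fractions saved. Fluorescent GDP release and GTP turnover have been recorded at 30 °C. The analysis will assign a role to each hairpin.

Purification through two tags establishes composition only at the moment of capture. Rab contacts may hold the assembly together, so removing the fused hairpin can release the unfused subunit despite an untouched dimer interface. The resulting wild-type homodimers may activate Rab in trans and make an essential hairpin look dispensable.

1. We will compare early and late Strep-Tactin fractions on gels, pool only early stoichiometric ones, gel-filter cold and promptly repeat the assays.
2. All four constructs will undergo size exclusion with multiangle light scattering at 30 °C in assay buffer. This is the deciding test. Only a single species of correct mass, without free homodimer or larger assemblies, qualifies for assignment.
3. For qualifying constructs, retained activity will be (mutant − double deletion)/(wild type − double deletion).
4. Rab alone and unfused mixtures will serve as controls. We will flag mutants that resemble the unfused wild-type mixture or whose release and turnover disagree.
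5. Rates from unstable constructs, whether high or low, will be reported as properties of mixtures.

Dissociation alone does not prove rescue, so we will test its plausibility by titrating wild-type dimer into the double deletion.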